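How can you catch a reagent doing a second job? Enzymologists add valinomycin to collapse the voltage across a vesicle, expecting a charge-moving enzyme to accelerate. Yet it can also inhibit that enzyme, concealing the acceleration. This shows up in detergent, where there is no voltage to collapse.

Microscopists measure cellular recycling, or autophagy, by blocking breakdown and counting the fluorescent spots that build up. Long treatments can alter counts even in mutants without autophagy, possibly by upsetting something else. Both fields expose the extra action by trying the reagent where its intended action cannot matter.

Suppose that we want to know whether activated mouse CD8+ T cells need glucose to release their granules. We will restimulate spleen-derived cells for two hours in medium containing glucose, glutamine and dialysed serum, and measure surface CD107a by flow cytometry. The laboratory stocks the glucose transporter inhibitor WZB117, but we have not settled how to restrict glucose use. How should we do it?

With the drug, CD107a would report all its actions together, as enzyme rate and spot count do. If it also impaired respiration, we might blame lost granule release on glucose alone. Our equivalent of the detergent or the mutant is medium with no glucose to import.

There is reason to look. In activated human CD4+ cells, WZB117 can cut oxygen consumption from 1 µM, probably off-target, but needs about 100 µM to shut down glycolysis. Even there the reports disagree, and for mouse cells this is only a suspicion.

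So test 1–100 µM against vehicle in glucose-free medium with glutamine. Record oxygen consumption for 25 minutes, add 1 g/L glucose to measure acidification, and confirm that this is glycolytic with 4.5 g/L 2-deoxyglucose. Require strong inhibition with normal respiration and viability, rechecked after two hours in your assay medium. Such a dose may not exist, so plan on glucose withdrawal and add-back.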